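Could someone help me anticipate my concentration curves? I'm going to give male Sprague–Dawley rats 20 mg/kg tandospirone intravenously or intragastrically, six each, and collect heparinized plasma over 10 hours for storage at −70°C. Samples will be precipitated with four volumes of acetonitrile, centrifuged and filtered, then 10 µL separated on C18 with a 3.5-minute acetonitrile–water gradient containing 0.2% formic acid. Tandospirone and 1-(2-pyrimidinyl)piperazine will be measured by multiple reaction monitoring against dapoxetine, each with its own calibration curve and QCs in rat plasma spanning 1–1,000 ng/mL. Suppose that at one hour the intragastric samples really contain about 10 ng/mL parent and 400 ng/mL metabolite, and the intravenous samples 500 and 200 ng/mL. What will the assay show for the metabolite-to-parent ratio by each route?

If your ratios came out wrong despite passing QCs, the cause would have to be something present in dosed rats but missing from spiked plasma. Ordinary plasma components are poor candidates. Precipitation leaves salts and phospholipids, and dapoxetine won't track suppression of the early-eluting metabolite well, but your plasma calibrators experience much the same effects. A false peak would need to match both retention time and mass transition, and contribute several ng/mL to seriously distort even your lowest value. That would be obvious at the 1 ng/mL standard.

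Tandospirone could also fragment in the source and appear in the metabolite channel, which mixed standards might conceal. However, the polar metabolite should elute well before the parent on C18, even with this short gradient. A parent-only injection would confirm that.

The remaining candidate is an unmeasured metabolite, such as an N-oxide, reverting to parent and inflating the intragastric 10 ng/mL. It would have to be abundant and either decompose during handling or co-elute and convert in the source. Cold storage and mild precipitation make the former unlikely, and ordinary hydroxylated metabolites differ in mass and retention.

You should therefore see metabolite-to-parent ratios near 40 after intragastric dosing and 0.4 after intravenous dosing, each within roughly 20% analytically. The molar equivalents are about 93 and 0.93. All four concentrations lie within your calibration range, so the assay should faithfully show the hundredfold difference, consistent with extensive first-pass metabolism.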